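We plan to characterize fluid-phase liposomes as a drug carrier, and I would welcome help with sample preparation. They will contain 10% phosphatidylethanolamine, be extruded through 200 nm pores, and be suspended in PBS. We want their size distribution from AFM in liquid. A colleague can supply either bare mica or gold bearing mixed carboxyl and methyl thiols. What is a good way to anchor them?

Anything this deformable is measured partly on the terms of its support. The attraction that holds a thin shell still can also spread it or tear it, and the image contains only what remains attached.

Your liposomes could therefore come out too small, leading you to blame the extrusion for an effect of mounting. That is a suspicion drawn from exosomes, where the evidence is itself slight. For them, EDC/NHS on a carboxyl/methyl monolayer gives fewer and flatter particles than poly-L-lysine/glutaraldehyde on mica, probably with hydrophobic contact and direct amide anchoring behind the flattening. Volume-equivalent diameters fall by about half, possibly through rupture or selective capture, which no volume formula repairs.

So don't choose the gold just to avoid a polycation. Try mica first, with 0.01% poly-L-lysine for 30 minutes and 0.2% glutaraldehyde for another 30. Add 15 µL of liposomes for 30 minutes, and rinse with PBS after every incubation. Your lipid's amines provide the attachment points.

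Fluid liposomes may burst on this surface too, so look for flat bilayer patches and compare your sizes with cryo-electron microscopy of the same batch. If coverage is sparse or the large liposomes are missing, test another surface and prefer the closer match.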